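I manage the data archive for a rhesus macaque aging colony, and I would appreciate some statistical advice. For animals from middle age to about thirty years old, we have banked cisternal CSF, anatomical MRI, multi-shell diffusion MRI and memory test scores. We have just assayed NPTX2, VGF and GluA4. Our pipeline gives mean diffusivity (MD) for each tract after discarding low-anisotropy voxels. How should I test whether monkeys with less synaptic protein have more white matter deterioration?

Build the analysis around whether each association survives adjustment for ventricular size. A monkey with roomy ventricles may have lower concentrations simply through dilution. It may also have higher measured MD, because CSF diffusivity is around fourfold that of white matter and some fluid gets into tract voxels. A plain regression could mistake this for a biological link. Your anisotropy filter lets slightly contaminated voxels through, and controlling for white matter volume would not close the gap.

1. Segment total ventricular volume and intracranial volume, checking the outlines by eye.
2. Fit ventricular volume ~ intracranial volume. Divide the residuals by their standard deviation to get V.
3. Plot V against each protein and each tract's MD. Be most cautious where protein falls and MD rises with V.
4. Fit MD ~ protein + age + sex + your other covariates, then the same model plus V, in exactly the same animals. This is the essential step, and every protein and tract needs its own pair of fits.
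5. Report the protein coefficients before and after, b0 and b1, with confidence intervals and the attenuation, 1 − b1/b0. Attend to the change in size, since a wider interval alone can remove significance.
6. Rerun without the animals classed as impaired on memory testing, to see whether they drive the pattern.

Where b1 stays near b0, report an association independent of ventricular size. Where it moves well toward zero, say that you cannot distinguish the association from ventricular enlargement. Real tissue loss also expands ventricles, so the adjustment may have removed some true signal.

The case for this check rests on sparse, cross-sectional human evidence, and the mechanism is unproven. In your macaques, you can probe contamination by fitting a free-water model to the multi-shell scans, and dilution by normalizing to a reference protein. Treat both as exploratory.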